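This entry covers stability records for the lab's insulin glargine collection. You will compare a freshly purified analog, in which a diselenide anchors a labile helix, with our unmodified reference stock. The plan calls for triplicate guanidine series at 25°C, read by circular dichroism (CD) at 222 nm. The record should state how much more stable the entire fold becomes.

The usual practice takes a two-state CD fit as the global gain, but for this analog that overpredicts core protection. The fit implies roughly fivefold slower hydrogen exchange, while the best-protected amide changes little.

1. Match buffer, pH and temperature for CD and exchange on both proteins, and minimize dimers, so that the estimates are comparable.
2. Fit the CD curves and take ΔΔG as analog minus reference. This sets the expected slowing, exp(ΔΔG/RT).
3. Follow the slowest amides by serial TOCSY in D2O, because they probe the core. Convert their decay rates using RT ln[k(reference)/k(analog)].
4. Enter both energies. Accept CD if they agree within error. If exchange is much lower, mark neither as global, since the comparison cannot identify the cause.
5. When one value is essential, repeat exchange in guanidine up to the transition's start, where full unfolding becomes more frequent. Monitor dimers and confirm equilibrium-controlled (EX2) exchange. Choose CD if the rate ratio rises toward its prediction, and choose exchange only if it holds near one throughout.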